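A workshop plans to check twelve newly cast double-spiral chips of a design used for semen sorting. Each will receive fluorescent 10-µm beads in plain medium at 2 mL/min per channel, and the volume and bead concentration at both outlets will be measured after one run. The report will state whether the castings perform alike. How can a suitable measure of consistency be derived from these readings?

The beads are suspended in plain medium, and that makes one pass a fair test. The reasoning follows from what determines a bead's exit.

In a curved channel, inertial lift and the secondary flow carry a particle to a position that depends on its size, the channel geometry, the flow rate and the fluid. In this design, 10-µm beads in medium settle near the inner wall. If beads, flow and fluid are held fixed, differences beyond measurement scatter point to the chips.

The fluid becomes a concern when it contains unwashed, highly viscous human semen. Even at 50-fold dilution, most beads then leave by the outer outlet on the first pass, along with normally focused sperm. Such samples need about four passes, with the outer output recirculated and the inner discarded, since separation recovers after the first one or two. Here there is no semen, and the report makes no claim about raw samples, so the ordinary calculation applies.

1. The number of beads leaving an outlet is its concentration multiplied by its volume. Call the inner total I and the outer total O.
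2. The total recovered is I + O, so the fraction correctly directed is E = I ÷ (I + O). Using a fraction cancels small differences in the amount loaded.
3. Repeating the run on one chip with fresh portions of the same well-mixed stock gives a spread in E. This estimates the scatter from pumping, collection and counting.
4. Averaging those runs gives a mean E for each chip. Differences between means that clearly exceed the run-to-run scatter indicate differences in fabrication.

A single-pass E thus measures just what the workshop wants to compare. Run all twelve chips that way, report each mean with its spread, and inspect any casting that stands apart.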